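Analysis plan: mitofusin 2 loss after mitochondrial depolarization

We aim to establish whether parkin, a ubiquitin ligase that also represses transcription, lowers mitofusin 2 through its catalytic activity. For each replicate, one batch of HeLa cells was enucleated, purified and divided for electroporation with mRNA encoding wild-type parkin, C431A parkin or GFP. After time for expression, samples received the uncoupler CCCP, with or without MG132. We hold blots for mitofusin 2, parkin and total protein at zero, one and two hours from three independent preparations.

The nuclei were removed before any parkin was introduced, so the catalytic mutant is a suitable control. In intact cells, changing cysteine 431 can disable gene repression along with ubiquitin transfer. A recovered band may then reflect restored transcription, and the activities have to be separated by sending intact parkin out of the nucleus. These cytoplasts have no nuclear promoters to repress, and all groups inherited the same pool of transcripts. We will compare wild type directly with C431A.

1. We will quantify bands within the detector's linear range and normalize each to total protein in its lane.

2. We will check that the two parkin proteins reached similar levels before CCCP was added. A scarce mutant could appear inactive merely because there is too little of it, so a clear mismatch will prompt a repeat with adjusted mRNA doses.

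3. For each construct and time, we will calculate the fraction remaining, F, as the mitofusin 2 signal divided by its own value at time zero.

4. The primary outcome will be F(C431A) − F(wild type) at two hours without MG132. We will calculate it within each preparation and report the individual values, their mean and a confidence interval. The GFP samples will show how much loss occurs without added parkin.

5. We will repeat the calculation for the MG132 samples and inspect the upper part of each lane. Ubiquitinated protein can leave the main band without being destroyed, so slower-migrating forms will be reported as well.

If mitofusin 2 falls with wild type while C431A resembles GFP, we will conclude that the loss requires parkin's ligase activity. Protection by MG132 will support degradation by the proteasome. If all three groups decline alike, we will report no detectable parkin-dependent loss over this interval.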